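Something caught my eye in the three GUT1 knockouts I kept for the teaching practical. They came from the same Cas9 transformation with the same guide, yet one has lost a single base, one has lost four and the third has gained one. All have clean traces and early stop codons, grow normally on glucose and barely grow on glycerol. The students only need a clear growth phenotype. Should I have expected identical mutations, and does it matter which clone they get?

Different mutations are just what you'd expect. The guide determines where Cas9 cuts, but each cell repairs the break independently, and end joining often adds or removes a few bases. All three of yours shift the reading frame and give the same phenotype, so any will do. The trace of growth on glycerol is normal too.

Pick one for the whole class and freeze the others as backups. Have students streak it lightly beside the parent on minimal glucose and glycerol plates, since rich medium supports background growth and blurs the contrast.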